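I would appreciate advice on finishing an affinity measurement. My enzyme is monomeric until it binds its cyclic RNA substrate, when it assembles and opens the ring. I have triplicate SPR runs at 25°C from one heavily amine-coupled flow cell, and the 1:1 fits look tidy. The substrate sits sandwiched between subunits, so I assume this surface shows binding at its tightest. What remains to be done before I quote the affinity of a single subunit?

Your subunit may bind far more tightly than those fits suggest, possibly by tens of times. Close packing permits assembly and cleavage, so product loss masquerades as fast dissociation, while sandwiching need not add any tightening.

Make about six surfaces, halving the coupling concentration each time. On each, measure your substrate and a non-cleavable analogue. Quote the substrate's KD where further dilution stops lowering it, and confirm that the analogue gives a similar value throughout. Without a plateau, quote an upper bound. Evidence across enzymes is scarce, so measure your own shift instead of applying a correction factor.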